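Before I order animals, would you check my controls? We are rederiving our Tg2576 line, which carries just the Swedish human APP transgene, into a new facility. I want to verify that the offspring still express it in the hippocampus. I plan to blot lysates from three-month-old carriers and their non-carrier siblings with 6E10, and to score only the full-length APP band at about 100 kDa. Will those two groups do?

Yes, those two groups are enough. I would ask for more if your mice expressed human tau and you were adding up Aβ oligomers. Hippocampus from PS19 tau mice gives a band of about 55 kDa on 6E10 blots with no human APP present, so in such animals that band stays out of the total until identified. Cross-reaction with tau is suspected, but mouse IgG heavy chain could also account for it.

Your line has no human tau, and you are reading at 100 kDa, far above heavy chain on a reducing gel. Whichever explanation is right, it has no bearing on your result, and there is no reason to buy tau-only mice.

Extract all the hippocampi in the same way, reduce and denature the samples, and load equal protein with carriers and siblings on one gel. Check transfer with a total-protein stain, then probe as you normally would. If the 100 kDa band is present in carriers and missing from their siblings, attribute it to the transgene and go ahead with expanding the colony.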